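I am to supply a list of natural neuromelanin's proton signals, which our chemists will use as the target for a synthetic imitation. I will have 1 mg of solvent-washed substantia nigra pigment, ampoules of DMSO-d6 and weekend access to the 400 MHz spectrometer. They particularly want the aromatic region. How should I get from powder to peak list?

Whatever I do, I will be measuring a supernatant and calling its contents "pigment". But a fraction holds everything that happens to separate the same way, and naming it after one component credits that component with the rest. Cell biologists overestimate free cytosolic protein like this, because tiny vesicles stay in their supernatant and the enclosed cargo gets counted too.

My equivalent of those vesicles would be small compounds riding on the powder. A solvent blank won't contain them. With only about 5% of neuromelanin dissolving, they could look like major constituents, and I could send the chemists off to imitate a contaminant.

So I can't take the list from the first extract. In this material, the tempting aromatic peak at 7.2 ppm is gone after two or three extractions, and the melanic part itself has too few protons to show.

I'll stir the powder very slowly in 0.7 mL for 48 hours, with no need to sonicate, then spin it down and collect about 8,000 scans with WATERGATE water suppression. The same pellet will get three more rounds, measured identically. I'll add a diffusion experiment, starting with a 200 ms diffusion time. Only peaks that persist, and don't outrun the dolichol lipid signal at 5.1 ppm, will go to the chemists.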